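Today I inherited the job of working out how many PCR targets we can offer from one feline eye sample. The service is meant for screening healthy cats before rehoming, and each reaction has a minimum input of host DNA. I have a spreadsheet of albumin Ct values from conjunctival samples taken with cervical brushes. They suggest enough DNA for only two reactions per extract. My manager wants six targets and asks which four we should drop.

Before cutting targets, I should question whether those brushes set the ceiling. Hard scraping does not ensure that cells are picked up and released, and a little flocked swab could supply roughly five times the DNA, enough for all six. That estimate has a narrow basis, so I'll randomise swab and brush between the eyes of healthy, uninfected cats and use our own extraction. I'll average the within-cat albumin differences, brush Ct minus swab Ct, and raise our per-cycle amplification factor to that power. Then I'll size the panel from the swab yields, including the poorer ones.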